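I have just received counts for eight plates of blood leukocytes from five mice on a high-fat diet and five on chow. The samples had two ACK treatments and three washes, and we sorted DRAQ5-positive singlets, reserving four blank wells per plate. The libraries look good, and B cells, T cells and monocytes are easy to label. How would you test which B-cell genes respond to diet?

I would fit `expression ~ diet + globin tier + (1 | mouse)`. Testing diet alone assumes that each well holds only a B cell, but a DRAQ5-positive event can include a red cell or reticulocyte. Even after your washes, something like four wells in ten could contain globin, some enough to crowd out other transcripts. Support for that figure is limited, so see what your plates show.

To build the covariate, transform Hba-a1, Hba-a2, Hbb-bs and Hbb-bt to log(normalised counts per million + 1) and average them within wells. Save the globin-to-total count ratio as well. Plot the distributions of the average and each gene, then set tier boundaries at the dips. If there are no dips, use the average directly. Steps shared by all four genes favour co-sorted cells, while similar background everywhere, including blanks, favours free RNA.

Leave in all clear B cells with enough other reads. Before reporting hits, check whether tiers concentrate in any mouse, plate, diet or cluster, and whether the diet effects persist in wells lacking globin.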